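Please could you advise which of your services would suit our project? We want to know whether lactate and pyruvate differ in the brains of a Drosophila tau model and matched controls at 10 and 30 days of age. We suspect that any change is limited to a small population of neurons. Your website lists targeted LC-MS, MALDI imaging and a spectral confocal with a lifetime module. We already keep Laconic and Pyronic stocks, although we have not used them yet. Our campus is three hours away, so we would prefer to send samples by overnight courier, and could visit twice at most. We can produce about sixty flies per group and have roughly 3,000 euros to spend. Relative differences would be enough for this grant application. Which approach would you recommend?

I would use the spectral confocal with your Laconic and Pyronic stocks, expressed in the suspected neurons, and send us fixed brains. It gives relative differences in identified cells, whereas LC-MS would dilute a local change across the brain, and MALDI would struggle with such small metabolites at that resolution.

Both sensors can retain relative differences after brief cold fixation. Stagger crosses so that both ages are ready together. Dissect in PBS and fix promptly in ice-cold 4% paraformaldehyde for 30 to 45 minutes, keeping timings identical. Rinse, mount in one medium and courier dark at 4°C. Aim for ten to twelve brains per genotype, age and sensor. That is 80 to 96 brains, so prioritise Laconic at 30 days if time is short.

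Send a pilot first, since the response is uncertain outside the mushroom bodies and after storage. Bathe fresh brains in PBS alone or with 40 mM lactate (pyruvate for Pyronic), then fix and ship identically. If there is no clear shift, courier live flies in insulated food vials and use your two visits for live imaging.

Check expression at home, and match UAS copy number in controls so that tau and control flies express the sensor comparably. Include sensor-free brains of each age and genotype for unmixing autofluorescence. Ratio imaging should suffice, with lifetime as a backup if brightness differs greatly.

Ask us for a quote covering up to 25 to 30 hours, and reserve money for shipping and travel. If you lack a suitable driver, send snap-frozen heads on dry ice for LC-MS, in five pools of ten per group, accepting that a negative result would not exclude a local change.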